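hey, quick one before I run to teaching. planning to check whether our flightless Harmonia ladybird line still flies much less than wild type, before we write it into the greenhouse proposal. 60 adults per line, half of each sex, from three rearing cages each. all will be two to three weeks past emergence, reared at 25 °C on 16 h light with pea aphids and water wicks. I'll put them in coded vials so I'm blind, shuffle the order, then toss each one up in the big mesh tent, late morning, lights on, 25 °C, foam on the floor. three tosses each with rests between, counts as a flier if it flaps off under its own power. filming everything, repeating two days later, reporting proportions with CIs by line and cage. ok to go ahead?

The main question is whether anything in the handling could make a capable beetle look flightless. Harmonia can respond to disturbance by tucking in its legs, playing dead and bleeding from the leg joints, so being tipped from a vial and tossed could suppress an attempt. However, both lines receive the same treatment, each beetle has three chances with rests, and the test is repeated two days later. Widespread suppression would also show up as poor flight in the wild type.

The vials and labels look harmless. The codes go on the containers, so there is no paint or glue to interfere with the opening of the elytra, and no chilling or carbon dioxide is planned that could leave beetles sluggish. Water wicks carry little risk of wetting the wings. Foam should cushion falls for such light insects, which matters because the flightless line will hit the floor more often and might otherwise accumulate injuries.

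Physiological state is also reasonably covered. At two to three weeks, the cuticle has hardened and the flight muscles should be mature. Long days, warmth and aphid food make diapause unlikely, while a lit tent at 25 °C in late morning suits a daytime flier. Well-fed or egg-laden beetles may be less inclined to leave spontaneously, but tossing prompts flight directly, and diet and sex ratio are matched.

Scoring could mislead if a beetle that merely opened its wings while falling were counted as a flier. Selected flightless beetles can retain normal-looking wings, so this is a real possibility, but requiring departure under their own power addresses it, and the film can settle borderline cases. The result will describe flight ability rather than retention on a greenhouse crop, which fits the claim being checked.

None of these risks is strong enough to justify altering the design, so go ahead as planned. It is very likely to show reliably whether the line still flies much less than wild type.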